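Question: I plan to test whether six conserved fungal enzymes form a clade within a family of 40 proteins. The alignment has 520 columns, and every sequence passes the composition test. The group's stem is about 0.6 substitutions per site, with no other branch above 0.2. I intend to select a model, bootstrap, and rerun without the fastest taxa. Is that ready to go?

Best answer: Most people would ask about skewed amino acid composition, but your tests argue against that.

What caught my eye was "conserved", since a group can score highly through a side characteristic that leaks into the score. In eyeblink conditioning, for instance, mice that learn weakly seem to time their blinks badly, because random twitches make up more of their detected responses.

In trees, slowly changing proteins can earn high support just by keeping ancestral residues while their faster relatives attract each other. For that to decide the topology, though, the real historical signal must be weak, with short internal branches among much longer ones.

Your proportions are the reverse. The stem is at least three times as long as anything else, so many changes separate these six from all the others, and there are no comparably long branches to draw relatives away. Run the model selection, bootstrap and taxon removal as planned, and accept the clade for this protein if it holds.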